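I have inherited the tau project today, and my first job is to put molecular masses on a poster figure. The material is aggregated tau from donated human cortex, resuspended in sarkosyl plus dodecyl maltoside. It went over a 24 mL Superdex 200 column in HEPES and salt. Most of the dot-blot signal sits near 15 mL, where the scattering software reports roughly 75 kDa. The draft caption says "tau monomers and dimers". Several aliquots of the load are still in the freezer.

The sample contained detergent, but the running buffer had none. Under those conditions large prion particles can emerge near BSA, apparently because they bind the matrix until the micelles come through and lift them off. My 75 kDa is suspiciously close to a micelle's mass. That mechanism is inferred from rodent prions, and labs do not all agree, so I have to test it for tau.

First, I will blot everything from ahead of the void to well beyond the micelles, marking tubes only with their volumes.

Second, I will estimate micelle concentration as (total detergent − critical micelle concentration) / aggregation number, since micelles could vastly outnumber tau particles. If a matched detergent-only injection recreates the scattering peak, I cannot give that mass to tau.

Third, I will rerun with both detergents throughout the column. A move toward the void would point to adsorption, and I should not assume it means reassembly.

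Fourth comes the deciding experiment, which involves no resin. I will layer the load and the peak on iodixanol velocity gradients, with tau monomer and size standards in parallel. One gradient will contain detergent. I will match each sample's density to the top layer so that nothing piles up and reaggregates at an interface. Real dimers will barely leave the top.

Fifth, I will assay fractions before and after a 300 kDa filter. A large loss would only support large size, because tau might stick to the membrane.

Sixth, for a rough mass, I will spin samples and standards without a gradient at several forces for one fixed time. For each, I need the force at which the upper supernatant has half the concentration of the lower. Fitting log mass against log force for the standards lets me extrapolate, though elongation and bound lipid probably make the answer low.

If the centrifuge contradicts the column, the poster gets the sedimentation bound, along with tissue source, disease stage and standards. Until then, the caption reads "size undetermined".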